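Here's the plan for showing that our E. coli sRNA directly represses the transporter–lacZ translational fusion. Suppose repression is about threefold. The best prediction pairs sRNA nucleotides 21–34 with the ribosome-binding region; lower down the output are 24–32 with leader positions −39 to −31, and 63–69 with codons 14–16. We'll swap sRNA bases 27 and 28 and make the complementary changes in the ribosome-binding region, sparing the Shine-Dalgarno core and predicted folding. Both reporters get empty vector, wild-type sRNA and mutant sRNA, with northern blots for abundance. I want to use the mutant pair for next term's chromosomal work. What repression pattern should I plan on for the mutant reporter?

The classic result would be that each mutation alone breaks repression and the pair restores it. That depends on the mutated bases having only one functional partner in the message, so I need to compare the predicted sites.

The pairing at codons 14–16 uses sRNA bases 63–69, which the swap leaves untouched. It is short and lies beyond the usual window for blocking initiation, so I give it little weight. Altered sRNA stability will show on the northerns, and changes in basal translation are handled by comparing each reporter with its own empty vector control. Preserving the Shine-Dalgarno core and folding should keep the signal usable.

The upstream prediction is harder to dismiss. Nucleotides 24–32 lie within the main pairing region and include both 27 and 28, so the same seed has two possible landing places. Changing the sRNA damages both interactions, whereas changing the reporter damages only one. Positions −39 to −31 lie outside the core ribosome footprint, but sRNAs can repress from upstream by covering translational enhancers or standby sites, or by promoting decay. A lower prediction score does not exclude that, although a nine-base match could be accidental.

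If that site works, the mutant sRNA will lose repression of the wild-type reporter, apparently confirming the model, while the wild-type sRNA will still repress the mutant reporter from upstream. The mutant sRNA would regain only the ribosome-binding contact, so rescue could be incomplete. With just threefold repression available, those two results might be indistinguishable.

I would therefore plan on the mutant reporter remaining at least partly repressed by wild-type sRNA, with partial to full repression by mutant sRNA. This is a substantial risk rather than a certainty. Before committing to chromosomal work, I would also make the compensatory changes at the upstream site, alone and combined with the existing ones, and carry forward whichever reporter proves specific for the mutant sRNA.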